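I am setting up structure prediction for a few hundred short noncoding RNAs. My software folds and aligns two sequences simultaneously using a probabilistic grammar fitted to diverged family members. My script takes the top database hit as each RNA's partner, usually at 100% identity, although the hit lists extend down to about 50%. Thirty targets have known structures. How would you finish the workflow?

Taking the best hit is the usual choice, but here it can be worse than using no partner. A grammar fitted to diverged relatives can apparently learn to read unchanged bases as paired bases. A perfect match presents that signal everywhere, so you recover no more of the true structure and may lose approaching ten points of precision.

Change the script to select homologs at roughly 55–80% identity. When perfect matches are all you have, send the target to a single-sequence grammar.

This bias has not been established across models, so check it on your thirty known structures. Fit both grammars to the same training set, then fold each target unaccompanied, self-paired, and with its new partner. Counting only the target's pairs, calculate sensitivity as correct over reference and precision (PPV) as correct over predicted. Similar sensitivity with poorer PPV in the self-paired run, relative to the unaccompanied run, reveals the excess pairing. Finally, sort the results into identity bins to see whether your selection window needs adjusting.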